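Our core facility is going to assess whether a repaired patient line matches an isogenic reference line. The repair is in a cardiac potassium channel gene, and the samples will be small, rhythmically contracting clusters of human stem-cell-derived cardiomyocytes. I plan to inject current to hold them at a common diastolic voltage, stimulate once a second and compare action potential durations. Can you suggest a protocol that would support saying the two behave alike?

That claim needs free-running beats as well as driven ones. Stimulation can leave a real duration difference undetected, probably because it arrives before the lines drift to different take-off voltages. Holding them at a common voltage would also obscure such drift. The miss is established for immature clusters from one background with KCNH2 N996I and K897T in different allelic arrangements, so treat it as something to check in your pair.

Write two endpoints into the protocol, spontaneous and paced duration at 90% repolarisation, with a correction for testing twice. After perforated-patch access, leave the holding current off and collect stable spontaneous activity. Then use your once-a-second stimulation, with 3 ms pulses at 1.2–1.3 times threshold, until duration levels off.

For both segments, average no fewer than ten consecutive beats and tabulate duration, cycle length, take-off voltage and upstroke velocity. Slower beating usually prolongs duration, so examine any spontaneous gap at overlapping cycle lengths. State what fraction of each line followed the stimulus.

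Describe the lines as alike only if both comparisons support it.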